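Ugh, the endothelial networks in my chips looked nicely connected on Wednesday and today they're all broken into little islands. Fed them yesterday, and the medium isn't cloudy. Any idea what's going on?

It sounds like network regression, most likely from too little survival support. Endothelial cells often connect well and then pull apart within days, especially when grown alone. Without knowing your setup, I'd rank the causes this way:

1. They lack stromal support. Suspect this if the islands are alive and the gel is intact. Next time, include lung fibroblasts at about one per five endothelial cells.

2. The feeding fell short. Chips exhaust their medium and dry out quickly, so check reservoir levels and whether yesterday's bottle or supplements were different. Feed daily and keep the chips in a humidified dish.

3. The gel has degraded or detached. Look for gaps along the posts or walls. Add aprotinin at about 0.15 U/mL for fibrin, or precoat with polydopamine to anchor collagen, and pipette gently at the ports.

Today, inspect the gel edges and run a live/dead stain on one chip. Widespread death points toward the medium, drying or an incubator problem. Give the rest fresh complete medium with 50 ng/mL VEGF-A, leaving one reservoir a few millimeters higher for gentle flow, and add fibroblasts to a side channel if you have them.

If nothing reconnects within 48 hours, reseed with early-passage cells plus fibroblasts, since fully fragmented networks seldom recover. Photograph that run daily so you can time your endpoint before any decline.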